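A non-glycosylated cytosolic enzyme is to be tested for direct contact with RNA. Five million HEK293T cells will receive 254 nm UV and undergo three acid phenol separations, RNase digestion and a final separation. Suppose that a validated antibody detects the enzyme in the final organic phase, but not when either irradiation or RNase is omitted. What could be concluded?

Glycoproteins can reach the interphase without RNA, but this enzyme carries no glycans.

The design does put modest input through a low-yield capture. Such methods miss real partners, and UV probably does so by linking few of the bound molecules. Hence 0.1% formaldehyde for 10 minutes, which recovers much more protein, is preferred for discovery from limited material.

Here, though, the question is direct contact, for which UV is the appropriate reagent. It joins protein to RNA only where they touch, and low efficiency cannot create a band. Formaldehyde could admit an indirect partner.

The UV-dependent, RNase-dependent signal therefore supports direct binding in these cells. Keep the UV protocol and report that conclusion.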